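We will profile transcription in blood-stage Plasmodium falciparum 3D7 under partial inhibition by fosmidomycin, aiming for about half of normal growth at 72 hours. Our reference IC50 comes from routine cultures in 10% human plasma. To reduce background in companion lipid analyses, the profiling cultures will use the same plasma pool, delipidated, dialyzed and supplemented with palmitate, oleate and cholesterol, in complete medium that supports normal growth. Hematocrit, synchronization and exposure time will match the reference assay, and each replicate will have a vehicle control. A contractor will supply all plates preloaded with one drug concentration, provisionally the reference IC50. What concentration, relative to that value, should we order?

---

The reference IC50 transfers only if the change of medium leaves drug sensitivity alone. Hematocrit, staging, exposure time and plasma donors are matched, so these are unlikely to shift it. Removing lipids can raise the free concentration of a hydrophobic drug, but fosmidomycin is small, very polar and little bound in plasma, so that effect should be slight.

The next issue is whether the processing removes anything relevant to the blocked pathway. Fosmidomycin inhibits isoprenoid precursor synthesis in the apicoplast, and loss of protein prenylation is a major part of its lethality. Parasites can use external prenyl alcohols, and geranylgeraniol can partly protect them from the drug. Whole plasma carries isoprenoid lipids, so the reference value may already include some rescue by salvage. Delipidation would deplete those compounds, and palmitate, oleate and cholesterol cannot replace them.

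Normal growth in the supplemented medium does not exclude this, because untreated parasites make their own isoprenoids. The missing supply would matter only once synthesis was inhibited. Vehicle controls could therefore look healthy while treated cultures fell well below half growth, giving transcriptional profiles dominated by arrest and death.

The appropriate concentration is probably below the reference IC50. That direction is a mechanistic inference held with moderate confidence, and it does not justify any particular dilution factor. Since every plate will carry the same dose, hold the order for one 72 hour titration in the actual profiling medium, extending well below the reference value, with routine plasma run alongside. Order the concentration that gives half of vehicle growth in the delipidated medium.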